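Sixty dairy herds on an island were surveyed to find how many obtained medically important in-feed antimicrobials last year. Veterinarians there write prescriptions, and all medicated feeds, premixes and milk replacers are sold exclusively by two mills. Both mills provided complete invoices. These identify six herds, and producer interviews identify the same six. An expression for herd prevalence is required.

Let M be the number of herds buying these drugs from mills, and V the number buying them only elsewhere. The total is M + V, and complete invoices give M.

Where veterinarians sell premixes, V can be substantial and interviews may overlook it, so even an agreed count needs checking against veterinary prescriptions and sales. On this island the mills are the sole suppliers, which makes V zero.

The ordinary calculation therefore holds, with no further records needed. Prevalence is M ÷ herds surveyed = 6 ÷ 60, or 10%, corroborated by the interviews.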